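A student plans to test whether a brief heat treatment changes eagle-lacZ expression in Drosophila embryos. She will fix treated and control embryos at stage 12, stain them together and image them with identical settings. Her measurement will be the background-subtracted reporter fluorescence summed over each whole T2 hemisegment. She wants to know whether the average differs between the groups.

**When does the thoracic Eagle pattern mislead?** It misleads when someone assumes four neuroblasts or locates NB3-3 by its abdominal position. The stage-12 thorax has five per hemisegment, and the extra, Msh-positive cell holds that position.

**Does she need Msh staining?** No. She sums whole T2 hemisegments in both groups, naming no cell and assuming no count, so NB3-3's position never enters the result.

**How should she proceed?** She should average the two T2 totals for each embryo and compare treated with control embryos as planned.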